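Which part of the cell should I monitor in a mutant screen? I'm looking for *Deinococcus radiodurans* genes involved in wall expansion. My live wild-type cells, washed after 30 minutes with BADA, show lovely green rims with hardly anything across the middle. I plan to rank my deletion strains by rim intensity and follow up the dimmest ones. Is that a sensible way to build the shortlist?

Ranking by brightness treats signal as growth, so you could miss mutants defective in septum-derived expansion. In this organism, your pulse leaves even normally growing septa essentially unlabeled.

Add 15 µM Nile Red halfway through labeling. Image after washing and again one doubling later, using each strain's own doubling time. At matching stages, compare a starting cell's green and red-only lengths with those around a daughter pair, ignoring its new septum. Shortlist strains in which either region lengthens less than in wild type. The pattern has limited support, so verify dark starting septa and stable labeling in every strain.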